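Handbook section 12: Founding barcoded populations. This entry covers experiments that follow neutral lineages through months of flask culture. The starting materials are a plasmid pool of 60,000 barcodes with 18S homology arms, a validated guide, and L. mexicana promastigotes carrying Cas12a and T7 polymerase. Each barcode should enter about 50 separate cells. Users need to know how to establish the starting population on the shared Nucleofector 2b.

A quick transfection in homemade Tb-BSF gives a resistant culture that looks complete but lacks most barcodes, because ten million cells yield only several thousand founders.

1. Use the Lonza Basic Parasite Nucleofector kit together with Cas12a cutting. The kit adds roughly 20-fold, bringing efficiency to about 1%.
2. Divide the three million founders required by a million per cuvette. Plan three cuvettes and order six to cover piloting and shortfalls.
3. For each, heat-sterilize 10 µg of linearized donor and 10 µg of crRNA template in 20 µL of water.
4. Wash 10⁸ cells in Tb-BSF and resuspend in 100 µL of kit reagent. Routine loads waste most of the capacity.
5. Pulse all 120 µL once with X-001 in the kit's cuvette. Keep reagent, cuvette and volume together, since their separate contributions are unknown.
6. Recover in 20–50 mL, maintain Cas12a selection, and add donor selection after six hours.
7. Count founders by limiting dilution before appreciable growth, because the expected rate comes from one laboratory. Always passage more than three million viable transfectants.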